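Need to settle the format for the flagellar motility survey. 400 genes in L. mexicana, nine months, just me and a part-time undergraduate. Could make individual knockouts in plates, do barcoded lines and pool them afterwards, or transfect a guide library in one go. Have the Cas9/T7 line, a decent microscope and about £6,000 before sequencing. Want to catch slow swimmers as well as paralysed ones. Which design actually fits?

I would use a pooled guide library with base editing, then make individual knockouts of the best 30 or so hits. Primers and consumables for 400 deletions would probably exceed £6,000, and barcoding saves none of that construction work.

The catch is that Leishmania lacks classical end joining, so guides alone in your Cas9/T7 line won't give reliable knockouts. Use a cytosine base editor such as LeishBASEedit to introduce stop codons. Order about four guides per gene, early in the coding sequence, plus 100 non-targeting controls, and maintain 500 transfectants or cells per guide throughout.

That means 850,000 transfectants, so get the editor version that integrates guides at a Cas12a cut in the 18S locus. Use Lonza's Basic Parasite Nucleofector kit with 100 million cells per cuvette, as homemade buffer can be far less efficient. One or two cuvettes may suffice, but check by dilution plating.

Separate cells by swimming, for example upwards from a settled layer, and sequence the input, early and late migrants, and those left behind, in triplicate. Timed fractions help catch slow swimmers, and comparison with the input corrects for growth defects. Pilot this first with wild type, a paralysed PF16 mutant and a known slow swimmer.

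Allow three months for the pilot and cloning, two for screening and four for validation by video tracking. Budget roughly £2,500 for the screen, including the kit, and £2,500 for validation, keeping the rest spare.

If the pilot can't resolve slow swimmers, film individual knockouts of 100 to 150 priority genes instead, as tracking is more sensitive. Barcoded deletions are better if you can obtain existing lines or need a reusable collection.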